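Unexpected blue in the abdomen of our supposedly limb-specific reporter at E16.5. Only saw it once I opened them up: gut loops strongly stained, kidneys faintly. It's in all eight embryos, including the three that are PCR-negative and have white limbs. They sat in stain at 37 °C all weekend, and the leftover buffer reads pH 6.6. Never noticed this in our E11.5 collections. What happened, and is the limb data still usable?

That's almost certainly endogenous beta-galactosidase, since your PCR-negative embryos have it too. Gut and kidney have plenty by E16.5 but very little at E11.5. The mouse enzyme prefers acid, so pH 6.6 and a weekend at 37 °C would bring it out.

The limb pattern is still usable, because the negatives have white limbs under identical conditions. Photograph them beside the carriers, and section one if you're describing staining in bone, where osteoclasts can give background. Don't compare intensities after such a long incubation, or draw conclusions about abdominal expression from this batch.

Next time, make fresh buffer and check that the complete stain is at pH 7.5 to 8. Open the abdomen before fixing and skin the limbs, since skin blocks penetration at this age. Stain for a few hours to overnight at 30 °C, alongside negative littermates. If a weekend intervenes, leave the fixed, washed embryos in buffer at 4 °C and start on Monday.

Should the negative guts still turn blue, try pH 8.5. If you need to exclude real gut expression, use lacZ in situ hybridisation or an antibody against the bacterial enzyme.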